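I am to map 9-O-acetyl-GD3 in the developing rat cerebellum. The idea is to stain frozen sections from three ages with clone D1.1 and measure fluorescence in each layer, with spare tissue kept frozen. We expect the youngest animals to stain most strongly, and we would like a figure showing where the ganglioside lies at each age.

What catches my eye is that one antibody is supposed to identify a lipid in sections that are also full of glycoproteins. D1.1 detects numerous proteins on blots of human pre-B leukemia cells, including a band near 100 kDa that contains nucleolin. It probably does so because their O-acetylated sugars resemble those of the ganglioside. I can't assume the same of rat cerebellum, but I should check before calling my images a lipid map.

First I'll split the spare tissue from each age. One portion goes to lipid extraction, followed by thin-layer immuno-overlay or mass spectrometry. This is the essential part, because I need it to say the ganglioside is there at all. I must skip any alkaline cleanup, which would remove the O-acetyl group I am looking for. D1.1 is fine for the overlay, where it sees separated lipids.

The other portion becomes lysate for a Western blot. I'll cut the membrane into replicate strips, incubate some with active 9-O-acetylesterase and others with inactive enzyme, and then apply D1.1. I also need an isotype control, plus a 9-O-acetyl sialic acid probe such as esterase-inactive hemagglutinin-esterase Fc to confirm that the treatment worked.

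Bands erased by the active enzyme alone will mean O-acetylated proteins that might also stain in sections. I'll put surviving or isotype-positive bands down to other binding or background. Empty strips would make protein staining less likely. Identifying individual bands isn't necessary for this figure.

Even a clear lipid result won't assign the fluorescence in a particular layer to the ganglioside, since presence in an extract doesn't give its share of the signal. I'll title the figure "D1.1 immunoreactivity in developing cerebellum" and state that the ganglioside is present only at the ages where I confirm it in the extract.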